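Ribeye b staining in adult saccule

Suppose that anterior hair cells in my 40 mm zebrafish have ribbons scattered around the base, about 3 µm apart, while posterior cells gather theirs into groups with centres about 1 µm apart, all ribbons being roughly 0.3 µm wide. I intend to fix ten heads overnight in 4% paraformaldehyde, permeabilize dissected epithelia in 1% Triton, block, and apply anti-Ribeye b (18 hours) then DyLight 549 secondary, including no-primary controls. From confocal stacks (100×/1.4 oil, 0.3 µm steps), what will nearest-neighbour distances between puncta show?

Let's start with what this staining usually relies on. In larvae, hair cells are easily reached by fixative and antibody, whereas we have an adult ear inside a skull. Could poor access erase ribbons in one region? Formaldehyde has only a few millimetres to travel overnight, and the antibodies meet a dissected, thin sheet treated with 1% Triton for good penetration. To turn 1 µm spacing into 3 µm, we would have to lose most of the ribbons. That is unlikely, and fading with depth would warn us.

Next we ask whether the optics could merge neighbours. With this dye and objective, resolution is roughly 0.25 µm laterally and 0.6–0.8 µm axially. A 0.3 µm ribbon will appear about 0.4 µm wide and stretched in depth, so we shouldn't interpret its shape. However, centres 1 µm apart are comfortably separated sideways, and our 0.3 µm steps sample depth adequately. A few vertically stacked pairs may merge, which would slightly weaken the clustering. Antibody size adds only tens of nanometres, and neither effect could manufacture a threefold difference.

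We should therefore recover the real pattern, with posterior nearest-neighbour distances peaking near 1 µm and anterior distances near 3 µm. We should measure three-dimensional centroid distances within each cell, because ribbons in adjacent cells can lie closer together and would pull the anterior figure down. Fixation may shrink both values a little, but the posterior clustering should be clear.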